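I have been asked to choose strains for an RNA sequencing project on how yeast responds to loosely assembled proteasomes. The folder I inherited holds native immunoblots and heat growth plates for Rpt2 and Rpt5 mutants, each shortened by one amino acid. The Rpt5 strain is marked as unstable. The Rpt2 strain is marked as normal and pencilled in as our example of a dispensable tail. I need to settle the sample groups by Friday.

An Rpt2 tail missing one residue can still help stabilize the proteasome, although the same cut compromises Rpt5. So I cannot label this tail dispensable, and my sample groups depend on that label. I will remove all three residues of its HbYX motif, which leaves viable cells and sufficient 26S. Then I will add the chaperone Nas6 at up to 1 µM to mutant and parental extracts with ATP, watching for doubly capped particles giving way to free regulatory particle. I expect a weaker response than for Rpt5. I will assign groups afterward.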